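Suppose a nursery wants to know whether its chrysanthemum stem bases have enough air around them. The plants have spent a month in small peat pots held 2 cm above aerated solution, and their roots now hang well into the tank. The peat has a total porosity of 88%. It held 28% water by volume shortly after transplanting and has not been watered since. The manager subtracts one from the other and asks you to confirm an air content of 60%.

The subtraction is sound, but ask yourselves when that moisture was measured. Peat can be dry before roots cross the gap and very wet afterwards. Just three wet roots clinging together can form a wick that keeps it above 70% water. That would leave under 18% air, less than a third of the manager's answer.

So you need fresh measurements. Note the gap and pot height, then look underneath without lifting anything, because lifting makes roots stick together. Count the pots with no roots in solution, those with separate roots, and those with a continuous wet bundle. Oven dry peat from each group. Divide grams lost by pot volume in cubic centimetres and multiply by 100. Only now subtract from 88.

Give the manager an air content and a frequency for each group, since an average would conceal the worst aerated pots. The 70% guide has only limited observations behind it. You can test the cause by parting a few bundles and watching whether those pots become drier than untouched ones.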